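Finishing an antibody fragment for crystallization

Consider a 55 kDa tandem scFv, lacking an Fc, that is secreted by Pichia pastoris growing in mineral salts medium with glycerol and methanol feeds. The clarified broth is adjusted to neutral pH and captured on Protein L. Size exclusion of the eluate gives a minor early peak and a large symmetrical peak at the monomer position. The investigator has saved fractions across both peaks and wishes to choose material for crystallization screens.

The purification a fragment needs depends on what entered the process with it. When the feed includes bovine plasma or serum, Protein L can carry over IgG, complexes of albumin with product, and a kappa-chain species of roughly 50 kDa that hides beneath the monomer peak. Such feeds may warrant a Protein G step, which retains IgG while the Fc-free fragment passes.

A yeast culture in mineral medium contains none of these bovine proteins. Affinity capture followed by size exclusion is therefore the appropriate scheme, and neither Protein G nor assays for bovine contaminants would contribute anything.

The investigator should examine the saved fractions by ordinary reducing and nonreducing SDS-PAGE, looking for proteolysis, disulfide-linked dimers and the smearing that can accompany yeast glycosylation. Central monomer fractions showing a single intact band are combined, and the early peak and its overlap are left out. After antigen binding is confirmed, the pool is concentrated and a small portion is rerun on the sizing column. Material that remains monomeric is ready for the screens.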